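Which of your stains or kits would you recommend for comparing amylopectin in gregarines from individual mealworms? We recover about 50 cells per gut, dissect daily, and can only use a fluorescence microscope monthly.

I'd use a standard periodic acid-Schiff (PAS) kit without the hematoxylin. The brand matters little, and the stain is stable and fluoresces red, which suits monthly imaging.

Each day, rinse the gregarines briefly in insect saline and transfer them to a small marked spot on an adhesive slide, one slide per mealworm. Let them attach, fix in 4% paraformaldehyde for 30 minutes and store in PBS at 4 °C. Working on slides avoids losing your few cells in spins, but check retention with a trial gut first.

Amylopectin is water-insoluble, so it shouldn't need alcohol, and fixing and storing in methanol dims its PAS fluorescence in the related Toxoplasma. Gregarines may differ and a month in PBS is unproven, so split one gut's cells between short and month-long storage. If cells detach, try storing them dry with desiccant, checking the signal likewise.

Stain the month's slides together, using 0.5% periodic acid for 5 to 10 minutes, a rinse, Schiff for 15 minutes and a gentle 10 minute wash. Mount and keep dark. Include amyloglucosidase-digested and buffer-only controls to confirm the signal is storage glucan, plus one without periodic acid for background.

Image with TRITC filters at fixed settings, compare similar stages and sizes, and treat each mealworm as one replicate. Spread groups across dissection days so storage time doesn't bias them.

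Gregarines can stain so densely that fluorescence stops tracking content, so pilot a shorter Schiff step too. If a rough same-day score is enough, Lugol's iodine in brightfield is simpler, though it fades and needs photographing promptly.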